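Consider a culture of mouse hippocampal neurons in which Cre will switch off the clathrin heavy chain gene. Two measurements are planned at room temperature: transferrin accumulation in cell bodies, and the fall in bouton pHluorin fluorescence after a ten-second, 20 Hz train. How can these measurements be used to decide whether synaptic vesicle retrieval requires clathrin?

Most people would wait until transferrin uptake stops, then read normal retrieval as independence. To see what this assumes, let c be somatic clathrin as a fraction of control. After deletion, c declines over days. Each recording samples two curves, uptake T(c) and peak-normalized retrieval rate R(c), at one value of c.

The inference requires that a clathrin-dependent R would already have fallen wherever T has. But near c = 0.25, T is largely lost and R is nearly normal, while near c = 0.1, both are low. Because T is low at both depths, it cannot tell you which you have reached.

It follows that c must be measured. Sample daily until it approaches 0.1, around day six, and plot both curves, staining boutons too in case they empty later. Since results vary across laboratories, check the shapes locally. Test any block by restoring wild-type heavy chain.

If the curves coincide, transferrin suffices. If R stays high, conclude only tolerance down to your lowest c. If R falls and is rescued, conclude dependence.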